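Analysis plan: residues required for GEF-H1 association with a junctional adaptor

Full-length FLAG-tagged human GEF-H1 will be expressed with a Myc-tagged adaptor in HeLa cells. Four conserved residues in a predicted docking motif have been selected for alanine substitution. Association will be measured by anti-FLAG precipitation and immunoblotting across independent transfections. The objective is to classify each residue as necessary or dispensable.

Constructs. Each substitution will be tested on both wild-type and S886A backgrounds, after isoform numbering is confirmed, giving ten constructs including the parents. Phosphorylation at S886 holds GEF-H1 inactive, and distant substitutions can increase it. Single mutants alone could therefore make a dispensable residue appear necessary. This pairing takes priority over whole-motif replacements.

Measurements. All ten precipitates will be blotted together for FLAG, Myc and phospho-S886, with S886A controlling for antibody specificity. Myc and phospho-S886 will each be divided by precipitated FLAG. Binding of singles will be expressed relative to wild type, and binding of doubles relative to S886A, which may bind more at baseline.

Classification. A residue will be called dispensable and probably regulatory if its mutation raises phosphorylation and the double recovers binding. Partial recovery will leave both roles open. Loss on both backgrounds will support necessity only after misfolding is excluded. A second partner will be blotted to assess selectivity.

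Limits. The rationale rests on largely qualitative overexpression evidence and may not extend to this adaptor. Rescue will not be taken to show normal signalling or a dispensable motif.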